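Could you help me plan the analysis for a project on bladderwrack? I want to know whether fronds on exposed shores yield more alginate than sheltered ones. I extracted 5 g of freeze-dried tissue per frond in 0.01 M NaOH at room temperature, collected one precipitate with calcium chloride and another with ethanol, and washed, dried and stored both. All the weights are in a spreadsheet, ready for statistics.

Establish composition first. Your calcium pellets may be largely non-alginate after so gentle an extraction, inflating yields severalfold, and a shore difference could reflect fucoidan. Evidence for bladderwrack is limited, so check directly.

Hydrolyse subsamples of both precipitates, as calcium can miss alginate, with an alginate standard to correct for losses. Quantify fucose and mannuronic and guluronic acids by anion-exchange chromatography. For each solid, percentage yield is 100 × its mass × 0.907 × its corrected mannuronic plus guluronic fraction ÷ dry tissue mass. Compare shores using those values, and name the fractions by their sugars.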